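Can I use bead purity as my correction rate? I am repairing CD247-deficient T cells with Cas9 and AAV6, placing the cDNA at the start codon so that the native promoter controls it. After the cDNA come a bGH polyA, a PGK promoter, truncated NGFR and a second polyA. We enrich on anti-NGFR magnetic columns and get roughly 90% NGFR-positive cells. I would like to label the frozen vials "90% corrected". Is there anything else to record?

**Best answer:** Stain for CD247 before writing that label. Your beads capture cells in which PGK drives NGFR, whether or not the cDNA is expressed. A cDNA with a promoter-driven marker just downstream can yield essentially no protein. The internal promoter may suppress the native one, and a polyA need not prevent this. The evidence is narrow, the mechanism is unproven, and such donors work at some loci, so test yours.

1. Build a comparison donor containing the cDNA without its stop codon, P2A, truncated NGFR, WPRE and polyA, between arms of about 850 bp. Leave out the internal promoter. This matters most, because the marker now depends on translation of CD247.
2. Keep the AAV genome below about 4.7 kb, since oversized donors can edit much less efficiently.
3. Pilot both donors in cells with no CD247, as residual protein can hide failure. Include healthy, unedited and donor-only controls.
4. Stain for CD247 and NGFR, and compare CD247 intensity with healthy cells. Divide the background-corrected CD247-positive fraction by the NGFR-positive fraction. Trust bead purity only if the ratio is near one.
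5. If it is low, run junction PCR or ddPCR with one primer outside the homology arm. Frequent correct integration without protein calls for redesign, and another column pass will not help.
6. Calculate cells to plate as expressing cells required divided by the measured CD247-positive fraction.
7. To save vector, titrate AAV6 in serum-free medium, adding it two hours before electroporation and restoring serum about four hours after adding virus.
8. Confirm receptor signalling in both bulk and enriched cells. Bulk rescue should be roughly proportional to the corrected fraction.

A 2A marker appears only where the target gene is active. That suits your T cells, but it would not let you select progenitors that have yet to switch the gene on.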